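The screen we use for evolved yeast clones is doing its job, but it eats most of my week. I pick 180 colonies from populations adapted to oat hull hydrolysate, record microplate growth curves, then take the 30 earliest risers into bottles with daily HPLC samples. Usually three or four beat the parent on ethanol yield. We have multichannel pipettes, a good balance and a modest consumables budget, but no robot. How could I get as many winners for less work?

I'd replace most of the bottle work with small fermentations followed by weight loss, and save HPLC for endpoints. CO2 loss tracks ethanol almost gram for gram, whereas early growth mostly identifies short lag, so you may also find winners that you currently discard.

Keep the 180 colonies, but pick them into 96-well plates, grow them to saturation and make glycerol copies with the multichannel. Inoculate hydrolysate plates from these, using your production supplements, and replace the curves with one or two readings, at times when your old data best separate the clones. Include a late reading, because a quick starter can stop with sugar left while a slower clone finishes it. Use this only to remove poor growers.

Take the best 40 or so into 30 mL vials containing 20 mL of hydrolysate, each with a septum and a fine vent needle. Inoculate with equal volumes of saturated preculture, and include four parent vials and two uninoculated evaporation blanks. At 50 g/L fermentable sugar, expect about 0.45 g of loss, so a milligram balance is ample. If yours reads only to 10 mg, use 100 mL in your existing bottles. Weigh daily, which takes about 20 minutes, especially if the balance sends readings straight to a spreadsheet.

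When the weights level off, freeze a supernatant from every vial and run HPLC on just the top eight to ten plus the parent. Rank on total loss, since speed is a different trait, and let the residual sugars show whether a clone converts sugar more efficiently or simply uses more. Confirm the best five in triplicate with endpoint samples. That comes to about 30 injections per round.

Before switching, weigh your current bottles for one round to check that weight loss picks the same winners. If the differences are too small to resolve, use a single endpoint HPLC sample per vial instead. Also look up where past winners ranked for growth. If they were nearly all in the top 15, you can halve the second stage straight away.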